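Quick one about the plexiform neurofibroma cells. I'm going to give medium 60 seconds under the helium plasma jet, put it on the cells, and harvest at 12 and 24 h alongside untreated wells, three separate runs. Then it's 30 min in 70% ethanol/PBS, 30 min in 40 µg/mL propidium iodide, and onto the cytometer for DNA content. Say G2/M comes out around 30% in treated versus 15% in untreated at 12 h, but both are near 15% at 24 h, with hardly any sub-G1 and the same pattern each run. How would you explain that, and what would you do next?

A doubling of the 4N fraction could reflect cells pausing before division, but the cytometer only reports fluorescence per event. Ethanol fixation encourages clumping, and two attached G1 cells resemble one G2 cell. To explain this result, doublets would have to add about 15 percentage points in treated samples alone, at 12 h alone, in all three runs. That is unlikely with matched handling, and gating on pulse area against width will remove most of them.

Propidium iodide also binds RNA, and no RNase is listed. RNA signal broadens peaks and blurs phase boundaries, so RNase A at about 100 µg/mL should be included. However, it is unlikely to double the population of a distinct peak at twice the G1 intensity.

The return to baseline could also reflect loss of arrested cells, since little sub-G1 does not exclude death if floating cells are discarded. Losing that many should leave visible detachment and a lower yield, so pooling floaters with attached cells and counting them will check this.

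The likeliest explanation is a transient G2/M delay followed by recovery. Plasma leaves hydrogen peroxide and other reactive species in the medium, which can damage DNA and activate the G2 checkpoint. Cells consume the peroxide, repair the damage and resume division, with little apoptosis at this dose. The next step is a time course at roughly 2, 6, 12, 18 and 24 h, measuring γH2AX and phospho-Chk1 for the damage response and phospho-histone H3 to separate G2 from mitosis. An EdU pulse-chase would show whether the delayed cells reach G1. Catalase added to treated medium would test the role of peroxide, with helium-only medium as the sham. Colony formation or longer growth curves would show whether recovery lasts, and longer or repeated exposures whether it can be overcome.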